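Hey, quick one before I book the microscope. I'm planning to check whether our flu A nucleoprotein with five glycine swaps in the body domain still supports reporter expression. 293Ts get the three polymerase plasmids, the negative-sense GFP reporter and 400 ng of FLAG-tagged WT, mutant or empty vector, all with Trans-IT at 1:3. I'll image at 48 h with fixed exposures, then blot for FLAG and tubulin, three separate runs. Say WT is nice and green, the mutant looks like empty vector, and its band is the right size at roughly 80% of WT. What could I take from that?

Reporter expression here requires nucleoprotein to coat the negative-sense RNA and support the viral polymerase. Green WT wells and dark empty-vector wells would show that the system works, depends on NP and tolerates the FLAG tag.

The first question is whether the mutant is simply too scarce. A full-length band at roughly 80% of WT makes that very unlikely. A 20% reduction might dim the signal, but the dose response would have to be extraordinarily steep for it to turn bright fluorescence into background. The band also argues against failed transfection, and with the other plasmids shared between conditions, selective failure to deliver them in three runs is implausible.

The second question is what that band says about the protein's condition. Five glycine substitutions could readily destabilize the body domain, and a denaturing blot detects misfolded or mislocalized protein as well as functional protein. This is a real possibility, but it would be an explanation for the lost activity and would leave the observation intact. It matters only if the claim is that these residues perform a particular job, such as contacting RNA or polymerase.

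Finally, an exposure chosen for bright WT cells could hide a little residual activity, perhaps a few percent as a rough guide. That affects whether the mutant can be called completely inactive, but could not conceal anything close to normal function.

The supported conclusion is that the mutant accumulates at near-WT levels but does not support detectable reporter expression under these conditions, so reduced abundance does not explain the defect. The result would not identify which substitutions matter or distinguish defects in folding, localization, RNA binding, oligomerization or polymerase interaction. The design answers the question being asked, and the microscope can be booked as planned.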